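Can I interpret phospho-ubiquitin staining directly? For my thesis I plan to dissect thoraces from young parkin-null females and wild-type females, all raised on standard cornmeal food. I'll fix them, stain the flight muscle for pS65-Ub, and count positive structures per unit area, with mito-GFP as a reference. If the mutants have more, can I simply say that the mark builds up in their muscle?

Most people would count the structures, compare the genotypes and believe the difference, and for your experiment they would be right.

The occasion for worry with these flies is when you grind them up and isolate mitochondria first. Without any treatment, parkin nulls contain abundant pS65-Ub, but a crude mitochondrial prep makes them look little different from wild type. Anyone doing that experiment should start with whole flies in RIPA, and trust fractions only after a side-by-side blot shows that they keep the difference.

Your mitochondria are fixed where they sit in the muscle. There is no enrichment between the animal and the image, and staining does reveal the build-up. Expect it on disrupted mitochondria, often very large ones, so don't let an upper size limit in your counting macro exclude them.

Beyond that, use the normal precautions: identical staining and microscope settings, coded filenames, several animals per genotype, and Pink1-null tissue for specificity. Go ahead with the counts, and if they are higher in the mutants, call it accumulation.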